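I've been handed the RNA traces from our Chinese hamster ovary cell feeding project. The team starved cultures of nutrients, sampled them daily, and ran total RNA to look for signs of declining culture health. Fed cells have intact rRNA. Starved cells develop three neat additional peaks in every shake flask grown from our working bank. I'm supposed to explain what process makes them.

First I'll get material from those very flasks tested for Mycoplasma by PCR, along with the working bank. Until that comes back, I'll label the peaks as possibly related to contamination and propose no process.

My instinct was to look up starvation-activated nucleases, since neat peaks suggest preferred cutting sites. But with chemotherapy, clean cells typically give a broad rRNA smear, and infection can replace it with just this sort of pattern. I don't know whether that carries over to starved hamster cells. The evidence is too limited, so I have to check here.

Does the consistency help? It doesn't, because one infected bank would seed every flask. The fed cells can't reassure me either, as infected cultures can have intact RNA. Bacterial rRNAs, at roughly 1.5 and 2.9 kilobases, could even pass for fragments.

A positive result means repeating the starvation with a verified clean bank. If I then get smears, I'll suspect infection shaped the original traces. If clean cells give the same peaks, I can start on explanations such as apoptotic cleavage.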